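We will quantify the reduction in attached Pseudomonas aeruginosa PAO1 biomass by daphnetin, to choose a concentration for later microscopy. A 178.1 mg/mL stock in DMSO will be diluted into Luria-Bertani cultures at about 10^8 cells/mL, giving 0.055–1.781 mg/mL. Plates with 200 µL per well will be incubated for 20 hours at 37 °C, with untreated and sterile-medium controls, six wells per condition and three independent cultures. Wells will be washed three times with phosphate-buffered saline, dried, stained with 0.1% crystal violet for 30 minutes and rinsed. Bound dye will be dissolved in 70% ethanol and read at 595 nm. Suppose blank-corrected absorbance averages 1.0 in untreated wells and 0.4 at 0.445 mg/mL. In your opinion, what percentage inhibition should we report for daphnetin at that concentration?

The arithmetic gives me (1.0 − 0.4)/1.0, or 60%. If that turned out to be wrong despite clean controls, where would the error have entered?

I'd look first at DMSO, since neither untreated nor sterile wells contain it. The top dose carries 1%, but 0.445 mg/mL is a 400-fold dilution of the stock, so it carries only 0.25%. To explain the result, that would have to remove more than half the biofilm. PAO1 generally tolerates this level well, and substantial effects are more of a concern at percent levels. Even if the solvent lowered the reference to 0.9, inhibition would still be about 56%. A matched solvent well is a cheap addition, particularly for the top dose, but I wouldn't expect it to change this reading much.

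Next I'd ask whether daphnetin itself contributes colour. It is a catechol that can oxidise or bind iron, and a medium-only blank would miss any deposit. However, three washes remove soluble material, and a residue would most likely add absorbance, understating inhibition. I see no reason to expect enough to matter.

Finally, the treated wells might simply contain fewer bacteria because growth was slowed. That is quite possible, and it would matter for a claim of biofilm-specific action. Your stated quantity is attached biomass, though, and that has fallen whichever mechanism is responsible.

I would report about 60% inhibition of attached biomass at 0.445 mg/mL, measured by crystal violet after 20 hours relative to untreated wells, with the variation across the three cultures and the 0.25% DMSO stated. It is a sensible concentration for microscopy, giving a clear reduction while leaving enough biofilm to image.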